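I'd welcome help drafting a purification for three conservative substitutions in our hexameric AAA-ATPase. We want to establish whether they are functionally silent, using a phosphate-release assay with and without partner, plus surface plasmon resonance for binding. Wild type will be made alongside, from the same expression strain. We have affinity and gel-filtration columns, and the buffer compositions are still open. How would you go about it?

You're hoping to make a general claim about several proteins, and the natural move is to put them through one protocol. Yet even close relatives have their own working ranges, so a comparison at one point may not hold at another. In brain-injured mouse pups, semaglutide looks ineffective at a dose that suits the related drug exendin-4, probably because it drives blood sugar too low.

In at least one enzyme like yours, a choice known to matter is whether nucleotide is present during purification. A mutant can look normal when made without it and show high basal activity when made with ADP, so you could mistakenly call it silent. Another can appear to have lost binding that it retains with ADP. We don't know the mechanism, and five minutes in 1 mM ATP before injection won't level things out.

I'd write two versions of every buffer, gel filtration included: one without nucleotide, one with 1 mM ADP, otherwise identical. Divide the cells for all four proteins before lysis and run both. Use Bradford for concentrations, as ADP distorts UV readings, and match final ADP and ATP across assays. Repeat with independent preparations, and call a substitution silent in these assays only if it matches the corresponding wild type under both conditions.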